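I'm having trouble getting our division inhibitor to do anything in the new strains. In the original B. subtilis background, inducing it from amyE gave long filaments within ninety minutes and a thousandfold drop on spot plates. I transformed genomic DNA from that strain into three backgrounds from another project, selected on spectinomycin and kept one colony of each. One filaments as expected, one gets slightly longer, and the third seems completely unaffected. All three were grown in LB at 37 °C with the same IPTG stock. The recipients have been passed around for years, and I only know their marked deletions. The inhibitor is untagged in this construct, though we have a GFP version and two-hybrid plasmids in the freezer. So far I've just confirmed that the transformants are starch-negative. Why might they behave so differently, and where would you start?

My best bet is that you picked suppressors or damaged constructs, since leaky expression selects for both. The recipients could also carry unmarked resistance mutations, or express the inhibitor poorly. Starch testing only shows that amyE is disrupted.

1. Retransform without IPTG and spot six colonies per background on 0 and 1 mM IPTG beside the donor. If they vary or all respond, blame the original clones and freeze good ones. Uniform resistance implicates the background.
2. Meanwhile, backcross both poor responders' constructs into the original parent. Restored killing clears the construct. Otherwise, sequence the promoter, gene and lacI.
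3. If the background is responsible, compare induction using the GFP version. Low signal calls for stronger expression, while normal signal justifies genome sequencing.

The simplest fallback is rebuilding the marked deletions in your original background.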